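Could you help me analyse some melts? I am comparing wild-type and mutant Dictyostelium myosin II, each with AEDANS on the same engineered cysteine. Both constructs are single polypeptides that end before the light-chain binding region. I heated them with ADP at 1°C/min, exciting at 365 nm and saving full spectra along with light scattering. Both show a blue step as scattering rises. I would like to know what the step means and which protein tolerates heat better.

A blue step needs extra care when the dye sits on a subunit that can leave a complex, since the freed subunit may emit further to the blue without any unfolding. Your dye is on a lone motor domain with no partner to leave, so the ordinary reading applies. It is probably entering less polar surroundings as the protein denatures and aggregates, which agrees with your scattering.

1. Calculate L = I450/I535, the ratio of intensities at 450 and 535 nm, at each temperature.
2. Normalize L from zero to one using the baselines before and after the step.
3. Fit P(T) = 1 − 1/[1 + exp((T − T0.5)/d)] to obtain the midpoint T0.5 and width d.
4. Compare the midpoints across replicate preparations, keeping buffer, protein concentration, ADP and heating rate the same.

The construct with the reproducibly higher midpoint is more heat resistant under these conditions. Report the values as apparent midpoints, because irreversible denaturation depends on how quickly you heat.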